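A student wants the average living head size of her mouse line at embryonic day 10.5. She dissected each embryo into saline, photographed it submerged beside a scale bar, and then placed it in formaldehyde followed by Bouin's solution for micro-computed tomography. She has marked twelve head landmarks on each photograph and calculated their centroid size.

Most people would simply average these sizes, and here that is right. Measured size equals fresh size times the fraction retained, r, so fresh size = measured size / r. Bouin's can remove about a quarter of linear size, beyond a generic 10–20% allowance, so heads measured afterward need dividing by roughly 0.735. Labs report mixed results, so check that factor with before-and-after photographs whenever you need it. Her photographs, however, preceded fixation. Thus r = 1, and she reports the ordinary mean without adjustment.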